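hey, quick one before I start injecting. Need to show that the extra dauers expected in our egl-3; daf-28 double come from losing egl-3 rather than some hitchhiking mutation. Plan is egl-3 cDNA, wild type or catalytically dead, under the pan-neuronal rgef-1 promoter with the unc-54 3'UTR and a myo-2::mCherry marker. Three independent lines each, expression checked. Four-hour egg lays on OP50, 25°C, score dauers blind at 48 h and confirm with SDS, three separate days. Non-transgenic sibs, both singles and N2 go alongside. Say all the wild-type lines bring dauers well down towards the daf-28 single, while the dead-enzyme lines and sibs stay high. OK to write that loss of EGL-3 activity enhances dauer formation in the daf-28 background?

A hitchhiking mutation would be present in transgenic animals and their non-transgenic siblings alike. If it alone caused the extra dauers, restoring EGL-3 should leave the excess in place, so the rescue tests the alternative directly. The question is whether the arrays could lower dauer counts for some other reason.

The marker, promoter load or an unusual array might affect development, but the catalytically dead lines carry the same components, expression is checked, and three independent lines make an array accident unlikely. Mosaicism would tend to weaken rescue rather than create it, and could readily explain a return that stops short of the daf-28 single.

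Overexpression deserves more thought, because EGL-3 processes neuropeptide precursors, including insulin-like ones, and extra enzyme might conceivably suppress dauer formation whatever its cause. However, the construct replaces an activity known to be missing, in the tissue where it mainly operates, and moves the phenotype towards the expected baseline. A hitchhiker combined with coincidental, catalysis-dependent bypass is a much more strained explanation. Pan-neuronal expression, or some intestinal leakage associated with the unc-54 3'UTR, would complicate a claim about the site of action, but the proposed sentence names neither a cell type nor a substrate.

Scoring could mislead if slow-growing larvae were mistaken for dauers, but SDS resistance separates them. Egg retention in egl-3 mutants can shift the age of laid embryos, yet transgenic and non-transgenic siblings share mothers and plates. Dauers in a daf-28 background can also recover quickly, but 48 hours at 25°C is close to when they first become fully formed, leaving little time for recovery to account for a large difference.

None of these risks is strong enough to justify changing the design. With the stated outcome, a hitchhiking mutation is very unlikely to explain the enhancement, and it is reasonable to write, with high confidence, that loss of EGL-3 activity enhances dauer formation in the daf-28 background. Go ahead with the injections as planned.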